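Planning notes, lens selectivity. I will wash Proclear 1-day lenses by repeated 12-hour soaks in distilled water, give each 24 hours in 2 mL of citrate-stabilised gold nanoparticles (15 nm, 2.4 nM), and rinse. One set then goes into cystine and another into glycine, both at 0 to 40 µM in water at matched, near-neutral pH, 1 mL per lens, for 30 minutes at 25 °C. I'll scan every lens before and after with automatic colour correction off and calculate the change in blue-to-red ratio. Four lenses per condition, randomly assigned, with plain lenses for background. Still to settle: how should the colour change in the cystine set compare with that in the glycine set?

The obvious expectation is a larger colour change with cystine. Its disulfide binds gold strongly, displacing citrate and allowing neighbouring particles to associate, which shifts their colour from red towards purple or blue. Glycine has the amino and carboxyl groups but no sulfur. At near-neutral pH it is a weakly binding zwitterion, and 40 µM is far too little to destabilise the particles.

Could leaching undo the comparison, given that the gold is only soaked in? It would have to strip enough gold to leave the lenses unreadable, or fade the two sets differently enough to mimic a colour shift. Neither is likely. Rinsing removes the loosest particles, and 15 nm particles adsorbed on or lodged in a tight hydrogel have little mobility. The exposure is just 30 minutes in water, compared with 24 hours of loading. Both sets also share the same volume, pH and handling, so any modest washout will appear in the 0 µM lenses too. Scanning each lens before and after accounts for its starting colour.

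The original expectation therefore holds. The blue-to-red ratio should rise with cystine concentration, possibly levelling off towards the top of the range, while the glycine lenses should stay close to their 0 µM controls. The run will establish how large the gap is. I will keep the design and plot the mean change and spread of the four lenses at each concentration.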